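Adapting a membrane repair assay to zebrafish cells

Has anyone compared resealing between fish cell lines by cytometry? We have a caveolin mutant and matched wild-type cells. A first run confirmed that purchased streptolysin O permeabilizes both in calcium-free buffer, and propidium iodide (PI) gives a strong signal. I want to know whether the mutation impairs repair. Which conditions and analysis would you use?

The standard recipe is one dose, five minutes of recovery and a gate between the peaks, but it underestimates partial defects. Slow cells get time to close, and those still admitting a trickle of PI are lumped with the sealed ones.

Titrate instead, starting around 50–300 ng/ml bound on ice. Warm with calcium for one to two minutes, cool again, then add PI for an identical interval in every tube. Mammalian protocols use 37 °C, so establish a temperature that suits your cells and still permits wounding.

Above all, anchor the gate to unwounded cells. Place it where 99% of each line's live no-toxin peak lies below, and leave it there. Plot 100 × (P − P₀)/(100 − P₀) against dose, P and P₀ being the percentages above it in wounded and unwounded samples. Look where wild-type repair begins to falter, provided calcium-free wounding matches.

Reports from different groups disagree, and fish cells may differ too. Inspect your overlays for a shifted dim peak or intermediate cells, and cross-check on coverslips.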